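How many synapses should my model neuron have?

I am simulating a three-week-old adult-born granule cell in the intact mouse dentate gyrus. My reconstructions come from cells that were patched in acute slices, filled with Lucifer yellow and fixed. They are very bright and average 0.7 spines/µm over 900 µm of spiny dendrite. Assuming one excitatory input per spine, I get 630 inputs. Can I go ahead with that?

That could be much too low. Such young cells can show nearly half their spine density missing after slicing and filling, despite bright labeling and in contrast to the gains in sliced CA1. Use a perfusion-fixed density matched for cell age and layer. Failing that, divide by 0.56, giving 1.25 spines/µm, or about 1,100 inputs under your assumption. Support for this factor is slim, so run the model across at least 0.4 to 0.75, or about 1,600 to 840 inputs, and check it against perfused tissue when you can.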